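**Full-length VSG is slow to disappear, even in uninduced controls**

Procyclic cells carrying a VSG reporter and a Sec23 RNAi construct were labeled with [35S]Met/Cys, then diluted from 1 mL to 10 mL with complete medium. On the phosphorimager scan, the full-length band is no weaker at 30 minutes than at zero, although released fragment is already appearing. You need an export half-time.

Repeat with cycloheximide already in the prewarmed chase medium, treating induced and uninduced cultures alike. In some such lines, labeling outlasts dilution by up to half an hour, so new radioactive VSG replaces what leaves and the zero reference is too low. Test 10–100 µg/mL final, and take the lowest dose that holds full-length plus released signal constant over 30 minutes. Leave the drug out if this total is steady without it. Rescaling to the strongest band is a poor repair, because export has begun by then.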